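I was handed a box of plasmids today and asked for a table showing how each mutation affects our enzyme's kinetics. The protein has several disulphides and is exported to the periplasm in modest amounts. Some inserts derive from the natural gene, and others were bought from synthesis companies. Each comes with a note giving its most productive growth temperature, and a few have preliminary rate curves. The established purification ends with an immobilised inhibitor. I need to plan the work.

An apparent kcat depends partly on how the enzyme was made. When folding is difficult, the same amino acid sequence can give values severalfold apart after a change of codons or expression temperature. I might expect our last column to even things out, but molecules can bind an inhibitor without being fully active, and A280 will include them.

My main job is therefore to give every protein the same history. First I will compare the DNA sequences and remake any insert that differs from the parent outside its mutated codons. Next I will purify the parent after growth at 30 °C and at 37 °C, letting activity per milligram decide between them. The natural gene at 30 °C is a fair starting guess, although no combination always wins. Then I will fix the temperature, strain, induction and purification for the whole panel. Low-yielding variants will simply get more flasks.

I also need separate preparations of each protein, since their spread tells me which differences to believe. Small fitting errors cannot tell me that. If I can titrate active sites, I will divide Vmax by their concentration to get kcat, and tabulate the active fraction as sites divided by total enzyme.

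Any curve that turns downward gets an inhibition fit, v = Vmax/(1 + Km/[S] + [S]/Ki). Should Km come close to Ki or my highest substrate level, I will lean on kcat/Km, because the individual constants will be poorly resolved. Finally, I will produce each interesting mutant and the parent together under another condition to see whether their ratio survives.

The preliminary curves can only supply apparent constants, flagged as confounding mutation with expression, and I will not try to adjust them. Support for all this comes from just one enzyme, with misfolding unproven as the cause, so my parent replicates and titrations will be my own check.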